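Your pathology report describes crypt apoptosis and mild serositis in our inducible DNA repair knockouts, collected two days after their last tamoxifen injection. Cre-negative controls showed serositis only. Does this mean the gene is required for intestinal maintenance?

Not yet. The findings suggest that crypt cells need the gene, which is plausible for a repair factor, but Cre-negative controls cannot separate gene loss from Cre toxicity. The serositis occurs in both groups and most likely reflects intraperitoneal oil injection.

There are three explanations to consider for the apoptosis:

1. Gene loss leaves dividing crypt cells with unrepaired damage. This is my best bet, although early apoptosis can resolve without any failure of maintenance.
2. Activated CreERT2 itself damages DNA and can transiently kill crypt cells. Both causes can raise gamma-H2AX and p53, so those stains won't distinguish them.
3. If gene loss leaves p53 primed for activation, intraperitoneal tamoxifen in oil may injure crypts that would otherwise cope. This is uncertain for repair genes, but injected controls can't exclude it, because the injury needs both mutation and injection.

The deciding control for Cre toxicity is Cre-positive mice without floxed alleles, given identical tamoxifen. I'd collect these alongside knockouts at about 2, 7 and 28 days after dosing, with four or five per group at each time. Prepare Swiss rolls, score cleaved caspase-3, Ki67, crypt density and villus height blind, and measure recombination in isolated crypts. Gavage or subcutaneous dosing should avoid the serositis. Give a few knockouts the same doses subcutaneously: less apoptosis at equal recombination would implicate the route.

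Progressive crypt loss confined to knockouts, regardless of route, would support a requirement. So would recovery driven by unrecombined cells, which is why normal late histology needs genotyping. Healthy crypts that remain deleted would argue that the gene is dispensable at steady state.

For now, I'd write "acute crypt apoptosis following deletion induced by intraperitoneal tamoxifen".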